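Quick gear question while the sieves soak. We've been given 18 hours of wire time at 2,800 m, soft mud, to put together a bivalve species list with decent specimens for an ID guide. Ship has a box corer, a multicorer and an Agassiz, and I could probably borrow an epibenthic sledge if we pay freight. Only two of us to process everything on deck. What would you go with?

I'd pay the freight and give most of the time to the sledge. Most bivalves at that depth are under 5 mm and thinly scattered, so corers catch few and an Agassiz loses most through its mesh. A sledge with 0.3 to 0.5 mm nets can bring up hundreds in good condition.

Allow roughly four hours per tow, with about 1.5 times the depth in wire and 10 to 20 minutes on the bottom at one knot. I'd do three sledge tows, then one Agassiz for the large, scarce species, leaving about two hours for mishaps or a box core. Before booking, confirm that the ship has at least 4,500 m of suitable wire, and ask for spare nets and weak links.

Sieve any mud the Agassiz digs up. Sledges only skim, so they may miss larger, differently shaped adults of burrowers such as thyasirids, even when the small ones they catch are mature. Without a big, deep-dug sample, give their sizes in the guide as "to X mm in the material examined".

If the sledge falls through, take two Agassiz tows with a fine liner and about four box cores. The box corer is also better for deep burrowers (sieve the lower layers too) or densities. I'd skip the multicorer, which samples too little area.

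With only two of you, wash gently in chilled seawater, pick out the large or fragile specimens, photograph a few alive and preserve the rest in bulk. Use at least three volumes of 96% ethanol to one of residue, and change it after a day. Keep the dead shells too, as they often give the best hinge photographs.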